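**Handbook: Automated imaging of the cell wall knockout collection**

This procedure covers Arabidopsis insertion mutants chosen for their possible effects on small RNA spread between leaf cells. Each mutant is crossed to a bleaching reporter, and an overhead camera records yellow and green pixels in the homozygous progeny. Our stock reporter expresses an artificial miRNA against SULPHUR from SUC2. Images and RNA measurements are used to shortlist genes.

Cross the collection to an ATML1-driven reporter instead, because phloem delivery can preserve SUC2 halos despite poor local movement.

1. Choose a fertile, clearly bleached line. Its epidermal amiRNA must cross secondary plasmodesmata to bleach mesophyll.
2. Flag partial drops in chlorotic area/rosette area against the parent, since complete regreening is unlikely.
3. Check epidermal target mRNA, because continued repression there argues against failed silencing.
4. Before dropping low-amiRNA mutants, measure their mesophyll/epidermis amiRNA ratio. A value below the parent's suggests impaired movement.
5. Compare hits in both reporters, since evidence for the advantage remains limited.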